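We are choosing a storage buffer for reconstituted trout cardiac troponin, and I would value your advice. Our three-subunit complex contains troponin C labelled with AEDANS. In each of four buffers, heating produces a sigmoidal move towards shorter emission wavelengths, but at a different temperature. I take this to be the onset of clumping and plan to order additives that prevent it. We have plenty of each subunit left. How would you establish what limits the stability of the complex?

A dye on a detached subunit still has protein around it, and that environment can give bluer emission than the intact complex does. Your signal could therefore come from troponin C leaving, which additives against clumping might not prevent. Myosin essential light chain can behave this way, but the evidence is limited and may not carry over to troponin.

Your most useful measurement is a pair of unheated spectra in each buffer, one of labelled troponin C alone and one of the complex. Use 365 nm excitation and keep free calcium equal. The difference shows what separation would look like. If the lone subunit is redder or indistinguishable, separation by itself cannot produce your signal.

If it is bluer, warm it at your usual rate and track I450/I535. A steady ratio suggests that the transition needs the complex. Then take samples of the complex during heating, cool them, centrifuge at 140,000 g for 20 minutes and examine the supernatants on a gel. Troponin C remaining after its partners pellet supports release, although aggregates may drag some down. If everything agrees, treat probable loss of troponin C as the event you are ranking.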